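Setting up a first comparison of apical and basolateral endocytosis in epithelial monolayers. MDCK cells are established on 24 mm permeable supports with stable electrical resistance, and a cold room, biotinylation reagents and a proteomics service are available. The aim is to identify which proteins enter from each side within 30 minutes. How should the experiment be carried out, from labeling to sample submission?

Label one side with cleavable biotin, allow uptake, then strip the surface and capture what was protected. For each side, prepare a 30-minute sample, a cold stripped control and an unstripped surface total, plus one shared unlabeled control. Start with three filters per sample and four independent replicates.

In the cold room, wash with PBS containing calcium and magnesium. Apply fresh 0.5 mg/mL sulfo-NHS-SS-biotin twice for 15 minutes, using 1 mL apically or 1.5 mL basolaterally, with buffer opposite. Quench with 100 mM glycine, then transfer uptake filters to 37 °C medium for 30 minutes.

Chill and strip both sides, three times for 15 minutes, with fresh 100 mM MesNa in Tris saline, pH 8.6, containing calcium and magnesium. Quench with 20 mM iodoacetamide, cut out the filters and lyse in RIPA with protease inhibitors and no reductant.

Capture equal protein amounts on streptavidin beads, then wash with RIPA, 1 M salt, 2 M urea and ammonium bicarbonate. Submit beads or DTT eluates, as the service prefers. Call hits against each side's identically processed stripped control, subtract it peptide by peptide, and normalize to surface totals when comparing sides.

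Before paying for MS, blot a pilot to confirm apical labeling of gp135, basolateral labeling of E-cadherin and a stripped control well below each side's uptake, since leftover surface biotin looks internalized. If too much remains, mask it on intact cells after iodoacetamide with 25 to 50 µg/mL cold free streptavidin for 30 minutes, washing extensively before lysis. Residuals vary between labs and masking may not help on filters, so check that captured background falls while internalized signal holds. Recheck resistance after labeling, since leaks would blur the comparison.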